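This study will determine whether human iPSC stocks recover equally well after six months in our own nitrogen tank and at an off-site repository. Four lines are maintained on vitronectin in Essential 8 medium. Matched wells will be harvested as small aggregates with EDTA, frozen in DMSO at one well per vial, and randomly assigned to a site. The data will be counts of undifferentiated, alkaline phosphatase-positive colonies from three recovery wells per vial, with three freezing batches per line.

The established aggregate harvest and complete medium will be retained. Those choices need reconsidering when cells are adapted to inactivated human mesenchymal feeders without added bFGF. There, collagenase clumps can yield fewer colonies than Accutase single cells, and bFGF depresses recovery. These lines grow without feeders and depend on the bFGF in their medium, so that exception does not apply.

Paired vials will be thawed on the same day by one operator. Plates will be fixed at a common time before colonies merge, and scored blind to site. For each vial, yield will equal the mean colony count divided by the fraction of the harvested well placed in each recovery well. The three wells are technical replicates and will contribute one value.

We will calculate the log ratio of off-site to local yield within each batch and average it within each line. The overall ratio will be reported with a 95% confidence interval across lines. Vials giving no colonies will be reported separately as failures. Recovered cultures will undergo routine marker and karyotype checks.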